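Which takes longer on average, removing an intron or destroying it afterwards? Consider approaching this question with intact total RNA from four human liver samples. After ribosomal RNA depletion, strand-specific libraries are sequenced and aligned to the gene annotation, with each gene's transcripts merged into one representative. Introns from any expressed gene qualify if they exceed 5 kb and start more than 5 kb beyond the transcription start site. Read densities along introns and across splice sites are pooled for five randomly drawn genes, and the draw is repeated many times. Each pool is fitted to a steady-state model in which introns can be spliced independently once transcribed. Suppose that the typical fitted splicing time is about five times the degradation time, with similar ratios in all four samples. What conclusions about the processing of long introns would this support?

At steady state, the abundance of each intermediate is proportional to its lifetime. Reads crossing an unspliced 3′ splice site disappear at exon ligation, whereas reads inside the intron persist until it is degraded. The decline in density along the intron supplies a clock based on elongation. An incorrect elongation speed would rescale both times together, leaving their ratio intact.

Could a few unusual genes produce the result? One abundant transcript with a retained intron could dominate a pool of five and inflate its splicing time. However, it would enter only a small share of the random draws and would barely move the typical fit. Agreement among four livers also argues against one peculiar sample. The shorter time is less precisely estimated because it depends on a small difference between densities, so fivefold should be read as approximate.

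The results support the conclusion that, for these long introns in human liver, removal typically takes about five times as long as destruction. Splicing is the slower step, and excised introns are cleared comparatively quickly.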